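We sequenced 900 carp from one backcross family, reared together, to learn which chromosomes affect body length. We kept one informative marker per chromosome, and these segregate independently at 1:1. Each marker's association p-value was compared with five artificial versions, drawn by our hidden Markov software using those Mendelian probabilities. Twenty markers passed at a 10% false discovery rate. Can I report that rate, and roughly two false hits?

Keep your analysis and report the 10% target, with two false hits as a rough guide.

Artificial controls like yours, known as knockoffs, can mislead in dense sequencing scans. There, a marginal test picks up signal from correlated causal variants, and a fitted hidden Markov model may reproduce those correlations too weakly, giving real null windows an unfair advantage. Your markers lie on separate chromosomes and segregate independently with known probabilities. There is no correlation between them to lose, and a fresh Mendelian draw is a valid knockoff. Rebuilding the controls by sequential regression would fix nothing.

Use the ordinary selection rule. For each marker, subtract the median of the other five −log10(p) scores from the highest. Among differences reaching t, let R count wins by real markers and K count wins by controls. Keep the real winners at the lowest t giving (1 + K)/(5 × max(1, R)) ≤ 0.10.

Describe each hit as evidence for a linked locus on that chromosome. The rate bounds an average over repeated experiments, so your actual error count may differ.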